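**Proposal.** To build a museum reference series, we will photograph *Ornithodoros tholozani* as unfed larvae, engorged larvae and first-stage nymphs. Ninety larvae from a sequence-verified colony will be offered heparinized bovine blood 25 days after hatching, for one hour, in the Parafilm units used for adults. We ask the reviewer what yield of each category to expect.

**Review.** Misidentification is the usual concern with reference material, but the verified colony answers it.

I am less comfortable with handing apparatus down from the largest stage to the smallest. A partition that is trivial for a large animal can put food beyond the reach of a tiny one, and any development that depends on the meal then stops. Here, two of your three categories exist only if larvae feed through Parafilm. Expect plenty of unfed specimens, few engorged ones and few nymphs, leaving the series incomplete.

Larvae of this species do not readily feed through membranes, probably because they are too small to attach. They will, however, engorge while immersed in blood. Please divide them into fives, each group in a 1.5 mL conical tube with 100 µL of heparinized bovine blood, and hold them overnight at 35°C, starting with a few tubes. Expect most to survive, with deaths somewhat under one in ten, although not every survivor will feed or moult. Afterwards, wash them three times in phosphate-buffered saline and dry them on tissue. Photograph the engorged larvae, then house them separately in darkness at 25°C and 80% humidity to obtain your nymphs.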